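A wheat breeder would naturally assume that leaves frozen by one fixed programme give equally useful hardiness rankings whenever they are picked. Yet their fluorescence after thawing predicts winter survival better in late winter than just after hardening, possibly because photosynthetic membranes must first experience natural frosts.

An entomologist might likewise expect a predatory bug to eat a set number of caterpillars when offered nothing else. But bugs recently fed rich moth eggs take far fewer, probably living on reserves. Both tests partly measure what happened before they began.

**Exercise**

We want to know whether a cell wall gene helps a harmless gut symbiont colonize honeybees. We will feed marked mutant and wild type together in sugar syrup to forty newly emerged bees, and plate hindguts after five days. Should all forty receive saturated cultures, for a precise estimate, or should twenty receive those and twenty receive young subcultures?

**Solution**

The bacteria also arrive with a history. Culture age corresponds to the leaf's winter or the bug's last meal, and the bee is the standard test. The analogy cannot give the direction of error, but a particular finding suggests it: shape mutants can look normal in stationary phase, concealing most of a colonization defect in mice. Saturated cultures alone might therefore make this gene seem unimportant. In bees that is only a suspicion, which the second design tests.

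Choose the split. Use each strain's growth curve to harvest both in stationary phase for one group and both in exponential phase for the other. Inspect cell shape, and match viable doses by plating. Divide each bee's recovered mutant-to-wild-type ratio by its own inoculum's ratio, and compare the logs between groups. Conclude that the gene contributes little at five days only if both indices are near one.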